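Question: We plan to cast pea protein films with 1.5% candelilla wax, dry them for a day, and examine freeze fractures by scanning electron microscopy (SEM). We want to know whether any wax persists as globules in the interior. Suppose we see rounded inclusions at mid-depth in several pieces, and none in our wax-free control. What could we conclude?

Best answer: You would be learning about composition from a picture of shape. Such pictures reveal an ingredient where it forms distinct objects, but can miss it where it merges smoothly with its surroundings. That is probably why these films can look unlayered by SEM even when wax has collected at both faces.

For that to mislead you, though, your claim would have to depend on something being absent from the image. Yours depends on something being present. Globules at mid-depth are there whatever lies at the faces, and the control ties them to the wax. Run the SEM as planned and, given that result, report that some wax remains as globules within the matrix.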